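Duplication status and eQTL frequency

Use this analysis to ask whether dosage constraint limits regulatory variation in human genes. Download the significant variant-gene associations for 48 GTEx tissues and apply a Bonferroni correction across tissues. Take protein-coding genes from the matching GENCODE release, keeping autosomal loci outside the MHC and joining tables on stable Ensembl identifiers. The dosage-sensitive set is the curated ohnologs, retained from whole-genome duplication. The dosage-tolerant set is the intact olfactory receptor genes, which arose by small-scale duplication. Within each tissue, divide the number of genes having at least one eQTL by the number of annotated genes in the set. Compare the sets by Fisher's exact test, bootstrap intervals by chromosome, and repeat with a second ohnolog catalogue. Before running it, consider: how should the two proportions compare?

We might expect dosage constraint to leave ohnologs with the lower proportion, but let's follow a gene into the numerator. It has to be expressed well enough for GTEx to test it, and then measured precisely enough for an association to survive correction. To enter our denominator, it only has to be annotated.

That matters because olfactory receptors are expressed mainly in olfactory sensory neurons, and olfactory epithelium isn't among these tissues. We have roughly 400 intact receptor genes. As a rough estimate, a few dozen pass the expression filter in a typical tissue, with more in testis, and most of those have low counts. If we allow 5 to 10% to be tested and generously give a third of them an eQTL, we get about 2 to 3% of the set.

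Now we put the several thousand ohnologs alongside. Perhaps 80% are expressed in a given tissue, and roughly 10 to 40% of those have a detectable eQTL, depending on sample size. That gives about 8 to 30%. The receptors run out of testable genes, giving ohnologs around a tenfold head start. Even if constraint halved their eQTL rate, they would still come out ahead. Bootstrapping and a second catalogue would reproduce this gap, since neither changes which receptors are expressed.

So we should expect the ohnolog proportion to be several times higher in nearly every tissue, usually with a very small Fisher p-value, and with testis probably showing a narrower gap. This would reflect expression and say nothing useful about dosage constraint. We should use only genes tested in each tissue as the denominator and, because that leaves too few receptors, replace them with a broad set of small-scale duplicates matched for expression level and cis-variant density.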